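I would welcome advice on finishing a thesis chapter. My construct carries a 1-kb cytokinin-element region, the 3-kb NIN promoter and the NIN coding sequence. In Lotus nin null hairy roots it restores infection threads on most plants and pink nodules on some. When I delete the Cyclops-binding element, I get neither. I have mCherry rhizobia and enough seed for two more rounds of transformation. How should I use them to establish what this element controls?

Spend the first round repeating the deletion with a longer enhancer. Your 1-kb region supports nodulation only marginally, which can make an infection motif appear indispensable for organogenesis too.

Amplify about 5 kb, with the 472-bp core between roughly 2.4 kb of upstream and 2.2 kb of downstream native DNA. Join it to the intact and deleted promoters. Transform these beside your existing pair, including empty-vector and wild-type controls.

For each construct, report separate fractions of transgenic root systems with root hair threads, any nodules and infected nodules. Subtract mCherry-positive nodules from total nodules to count the uninfected ones, and section a sample to confirm. Counting only pink nodules would miss organogenesis without infection.

Expect the long construct to rescue better and to keep making nodules after the deletion, while losing root hair threads.

Use the second round to replicate and, if you can obtain one, to cross-check in an infection-defective mutant that still forms nodules. Limit your conclusion to transgenes, since losing the element at the native locus reduces threads without eliminating them.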